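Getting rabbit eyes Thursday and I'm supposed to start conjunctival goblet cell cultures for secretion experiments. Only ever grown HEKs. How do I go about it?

Grow them from explants. Unlike HEKs, they take one to two weeks to grow out and tolerate little passaging. Ask for eyes with lids attached, kept cold, and plate on Thursday.

1. Prepare RPMI 1640 with 10% FBS, 2 mM glutamine and penicillin/streptomycin.
2. Dissect off the forniceal and palpebral conjunctiva, and rinse three times in PBS with triple-strength antibiotics.
3. Trim away the underlying connective tissue, your main source of fibroblasts, and cut pieces of 1 to 2 mm.
4. Place them epithelium up on scratched six-well plates, with barely enough medium to keep them wet. Floating pieces won't grow.
5. Incubate at 37°C in 5% CO2, top up gently the next day and feed every two days.
6. Scrape away spindly fibroblasts, and remove the explants once cobblestone outgrowth is established.
7. At around 10 to 14 days, trypsinize into 24-well plates and use this first passage. Identify goblet cells with MUC5AC and Alcian blue/PAS staining, since yields vary.

For secretion, rest the cells serum-free for two hours, then compare vehicle with 100 µM carbachol for two hours. Measure supernatant mucin by lectin assay, normalized to cell protein.

On Thursday, fix some fresh conjunctiva as your staining control and freeze some epithelium. Human outgrowths can still stain and release mucin after MUC5AC production fades. Rabbit cells in serum may differ, so compare MUC5AC mRNA and stored mucin with the frozen sample at day 7 and on assay day. If the cultures have few goblet cells or production collapses, measure secretion from fresh tissue pieces instead.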